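Someone selecting binding proteins on phage would naturally assume that four rounds of capture and amplification will reveal any that work. Yet rare sugar binders can remain too scarce to find, possibly because weak binding and slow growth limit each round's gain. Further rounds can uncover them. Any cutoff tuned to quick successes risks rejecting slower ones.

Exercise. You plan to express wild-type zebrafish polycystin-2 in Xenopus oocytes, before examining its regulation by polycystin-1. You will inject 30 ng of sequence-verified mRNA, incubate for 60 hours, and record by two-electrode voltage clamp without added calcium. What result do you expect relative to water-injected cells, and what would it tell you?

Solution. An unfamiliar protein is being scored once on a familiar protein's schedule, so a low rate could pass for incapacity. Incubation days correspond to selection rounds, and current above background to a findable clone. A blank would not show that the fish channel cannot conduct.

There is reason to suspect a blank. Human polycystin-2 yields no detectable current at days 3–5 even with 90 ng, although that dose works at day 7. The cause is unproven, and the fish protein may differ. Copying the activating human mutation F604P is risky, because polycystin-1 can lower that mutant's inward current while raising wild-type current.

Instead, compare 30, 60, 90 and 120 ng of wild-type mRNA on days 3, 5 and 7, with matched controls. If the lag is shared, current should emerge late. Choose a condition that clearly exceeds background while leaving the cells healthy.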